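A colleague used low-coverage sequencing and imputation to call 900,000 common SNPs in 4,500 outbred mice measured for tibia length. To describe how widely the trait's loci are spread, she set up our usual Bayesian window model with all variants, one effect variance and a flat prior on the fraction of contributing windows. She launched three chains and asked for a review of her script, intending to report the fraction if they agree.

Fitting every variant is the natural first move, but with 200 SNPs per mouse, all three chains could agree on a fraction inflated towards one, probably through fitting noise. Changing to window-specific variances would leave each chain near its start. She should first estimate the fraction from about 50,000 evenly spaced variants, keeping one variance and using widely separated starts, then supply its posterior mean as a constant in the sequence run. This is unproven in mice, so she should verify it using simulated phenotypes with a known fraction.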